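Abundant mutant calls from single nuclei seem to mean abundant mutant cells. However, long-read genotyping of amplified transcripts can report far more than bulk DNA allows, possibly because copying and barcode errors create spurious molecules.

Similarly, when pooled cells are identified by sample tags, deeper sequencing can make some programs label more single cells as pairs, perhaps by promoting trace contamination to a second tag. Both procedures appear to turn commonplace irregularities into rare discoveries.

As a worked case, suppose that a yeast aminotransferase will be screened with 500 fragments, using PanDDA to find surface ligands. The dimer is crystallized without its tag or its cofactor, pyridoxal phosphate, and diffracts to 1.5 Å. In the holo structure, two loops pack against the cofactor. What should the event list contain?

PanDDA also hunts for exceptions, comparing each crystal with the average. Crystals replace cells, and unsupported loops could supply the stray signal. We should suspect an inflated list, dominated by protein movement. That happens with an apo NAD enzyme even at high resolution, but needs testing here.

The remedy lies in the sample rather than in stricter calling. Since the cofactor pocket is not wanted, co-crystallize with enough pyridoxal phosphate for over 95% occupancy. Verify that cofactor and loops remain ordered after a mock soak, supplementing the soak if occupancy drops. A pilot of about 40 solvent-only crystals should show no recurring loop events before the library is committed.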